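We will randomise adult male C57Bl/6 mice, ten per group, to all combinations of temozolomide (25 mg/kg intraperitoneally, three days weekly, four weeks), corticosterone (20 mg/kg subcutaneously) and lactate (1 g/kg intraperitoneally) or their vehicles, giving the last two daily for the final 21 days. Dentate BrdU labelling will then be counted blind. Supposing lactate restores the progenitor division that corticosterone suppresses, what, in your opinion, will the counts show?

BrdU counting was established in normally dividing tissues, including the rodent dentate gyrus. It assumes that the label reaches the cells and that detectable incorporation reflects genome replication. Adult C57Bl/6 mice are standard material, but temozolomide methylates DNA, so repair synthesis could in principle label cells that are not dividing. To conceal the drug's antiproliferative effect, repair would have to produce many nuclei bright enough to score. Repair patches are tiny compared with the DNA copied in S phase, making this unlikely with ordinary BrdU doses and staining.

A second question is whether temozolomide leaves enough progenitors for lactate to act on. It enters the brain, and repeated cycles at 25 mg/kg should reduce dentate proliferation substantially, though incompletely. Relieving corticosterone's suppression would neither remove alkylation damage nor replace lost cells. Survivors might still respond, but the gain would be small. As a rough illustration, if temozolomide leaves 30% of normal division, a rescue from 60 to 100 in its absence becomes one from 18 to 30.

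BrdU timing also matters, because a long chase mixes division with survival. A pulse near the end of treatment, with tissue collected within about a day, keeps the count focused on division.

On the stated supposition, mice without temozolomide should show fewer labelled cells after corticosterone, with counts returning towards vehicle levels when lactate is added. Lactate alone need not raise counts, since reversing suppression does not imply stimulating normal division. All four temozolomide groups should have low counts, lying closer together, and the group given all three agents should remain well below the group given only corticosterone and lactate. A small residual lactate effect would be compatible with incomplete progenitor depletion.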